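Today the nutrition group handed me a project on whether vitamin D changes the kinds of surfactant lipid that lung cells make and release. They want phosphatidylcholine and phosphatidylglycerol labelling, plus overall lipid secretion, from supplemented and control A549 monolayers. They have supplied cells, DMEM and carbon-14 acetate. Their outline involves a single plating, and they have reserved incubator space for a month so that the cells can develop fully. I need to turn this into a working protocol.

The counts will come from cells turning acetate into lipids and exporting some of them, so culture health sets what I can measure. Left unsplit in DMEM, A549 cells secrete most per unit protein at about one week. Phosphatidylglycerol synthesis slides steadily and is nearly absent midway through the fourth week. Using the whole month would mean testing vitamin D on failing cells, so an early finish is my most important change.

First, I will seed 200,000 cells per 90 mm dish in low-glucose DMEM with 10% serum, assign vitamin or vehicle, and feed every two to four days. Neither feeding nor changing to Ham's F-12 can be relied on to rescue an old culture.

Second, I will move the main set into serum-free medium with 0.5 µCi/mL labelled acetate on day 5, maintaining the treatments, and take medium and cells on day 7. A separate set for phosphatidylglycerol will be labelled from day 2 to day 4.

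Third, I will extract and count the medium lipids. Secretion equals counts per millilitre times medium volume, divided by cell protein. I will see whether normalising per cell agrees.

Fourth, I will resolve the cellular lipids by thin-layer chromatography and report incorporation as well as proportions. Otherwise, a larger phosphatidylcholine fraction could hide an overall loss.

Fifth, I will test unlabelled parallel wells with annexin V and propidium iodide, since cell death can put membrane lipid into the medium.

The group may argue that older cells stop dividing, accumulate fat and recover surfactant protein A. I will explain that these changes coincide with metabolic decline and cannot tell us when to harvest.

The evidence for the precise peak is thin, and age has not been disentangled from crowding. If we alter the medium or density, I will compare days 4, 7 and 10. My report will also say that two-day labelling reflects turnover, and that primary cells may behave differently.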